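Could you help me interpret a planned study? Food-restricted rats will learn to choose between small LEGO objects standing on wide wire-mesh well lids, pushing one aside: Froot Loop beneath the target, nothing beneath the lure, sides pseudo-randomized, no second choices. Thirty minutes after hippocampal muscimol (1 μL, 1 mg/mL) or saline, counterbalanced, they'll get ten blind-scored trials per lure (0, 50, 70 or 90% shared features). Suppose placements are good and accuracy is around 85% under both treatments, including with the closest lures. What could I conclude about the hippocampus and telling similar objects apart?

Accuracy measures object discrimination only if the objects are the rats' sole guide. Here, only the target well holds food, and mesh lets its odour out exactly where a hungry rat chooses. Randomizing sides and blind scoring don't help, because the smell follows the target. Hippocampal muscimol should spare simple odour detection, so sniffing could conceal a real deficit. Scoring 85% even at 90% overlap adds to that suspicion, since closer lures should be harder.

Put inaccessible Froot Loops under both lids, or deliver the reward after the choice, then retest. As designed, the result would not show that rats can tell similar objects apart without the hippocampus.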